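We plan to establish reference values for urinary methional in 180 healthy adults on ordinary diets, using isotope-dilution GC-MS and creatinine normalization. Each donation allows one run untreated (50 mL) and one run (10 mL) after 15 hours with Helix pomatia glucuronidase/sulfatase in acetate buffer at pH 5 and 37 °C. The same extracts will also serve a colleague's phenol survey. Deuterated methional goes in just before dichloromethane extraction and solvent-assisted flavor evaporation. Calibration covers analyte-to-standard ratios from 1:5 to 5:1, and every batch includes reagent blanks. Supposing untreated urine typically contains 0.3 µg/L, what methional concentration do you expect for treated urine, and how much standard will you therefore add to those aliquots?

We start with 0.3 µg/L, which is about 3 nM, or 3 ng in a 10 mL aliquot. If treatment changed nothing, we would add 3 ng of standard and be calibrated from 0.06 to 1.5 µg/L. So we need to know whether anything could supply another 12 nM during incubation.

Methional has no hydroxyl group to form an ordinary glucuronide or sulfate, so we have no basis for applying a deconjugation factor as we might for phenols. But it is the Strecker aldehyde of methionine, which urine contains at roughly 10 µM, a few thousand times the methional level. Converting just 0.03% would double our analyte, a little over 0.1% would exceed the calibration, and 1% would give about 10 µg/L.

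Could we get such conversions? Strecker chemistry is slow at 37 °C and pH 5, but we are allowing 15 hours with oxygen, urinary dicarbonyls and trace metals. We are also adding a crude snail digestive preparation, which may bring oxidizing activities and proteases that release more methionine. We cannot assume that 99.9% of the precursor stays untouched.

Our reagent blanks would catch methional in the enzyme, but they lack urinary methionine. The deuterated standard corrects extraction and distillation losses, but cannot distinguish newly formed methional from the original. Losses during incubation also go uncorrected, although they cannot be relied on to offset formation.

We therefore expect treated urine to read higher, plausibly several to tens of µg/L, though that range rests on guessed conversions. The risk of measuring mostly an artifact, outside calibration, is too large to fix the spike from the untreated value. We will derive reference values from untreated aliquots, with 15 ng of standard each. Before using any donations, we will incubate separate pooled urine with and without enzyme and match the treated spike to the level found with enzyme, for example 100 ng for 10 µg/L. The treated extracts can still serve the phenol survey, with their methional reported as treatment-dependent.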